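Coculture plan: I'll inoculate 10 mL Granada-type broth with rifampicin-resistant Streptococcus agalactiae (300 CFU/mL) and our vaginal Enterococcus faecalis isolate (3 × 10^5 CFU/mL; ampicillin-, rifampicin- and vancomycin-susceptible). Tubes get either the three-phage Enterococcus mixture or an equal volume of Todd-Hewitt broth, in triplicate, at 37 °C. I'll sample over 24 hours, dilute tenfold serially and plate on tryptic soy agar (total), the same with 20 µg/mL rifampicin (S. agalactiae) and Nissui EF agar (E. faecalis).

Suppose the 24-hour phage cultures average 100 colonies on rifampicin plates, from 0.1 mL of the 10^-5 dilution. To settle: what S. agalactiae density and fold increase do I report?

My count depends on whether each colony on the rifampicin plate is really S. agalactiae. Counting by a resistance marker was developed for a marked strain among susceptible neighbours. It relies on the marked strain plating efficiently and the background rarely breaking through. Enterococci resist many antibiotics, so I wouldn't assume that of an untested isolate, but this one is known to be rifampicin-susceptible.

Could spontaneous resistant E. faecalis mutants still inflate the count? They occur at roughly one per 10^7 to 10^9 cells, and the broth contains no rifampicin to enrich them. Phages may select phage-resistant survivors, but that usually involves surface changes that don't confer rifampicin resistance. The counted plate receives only 10^-6 mL of original culture. Even if E. faecalis regrew to 10^9 CFU/mL, I would be plating about 1,000 enterococci. One in a hundred would have to be resistant to contribute ten colonies, which is many orders of magnitude above what I expect.

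The reverse possibility is that S. agalactiae grows on EF agar. Enterococcal media were designed largely for water, food and faecal material, and I can't assume perfect exclusion of a related streptococcus in large excess. Plating the pure strain would settle that before I quoted low enterococcal counts. However, any such growth would leave the S. agalactiae figure untouched, because I read that directly from the rifampicin plates without subtraction.

So I can take the count as it stands. Dividing 100 colonies by 0.1 mL and multiplying by 10^5, I would report 1.0 × 10^8 CFU/mL of S. agalactiae in the phage cultures at 24 hours. Relative to the starting 300 CFU/mL, that is about a 3.3 × 10^5-fold increase, or 5.5 log10 units, equivalent to a plausible 18 or so doublings. How much of that growth is owed to the phages comes from comparison with the broth-only tubes.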